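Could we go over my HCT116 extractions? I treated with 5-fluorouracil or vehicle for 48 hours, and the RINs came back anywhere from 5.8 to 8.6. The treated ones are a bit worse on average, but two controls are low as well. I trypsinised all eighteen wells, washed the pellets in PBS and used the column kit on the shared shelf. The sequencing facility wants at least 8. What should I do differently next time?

My best bet is degradation during harvesting, since trypsinising and washing eighteen wells leaves cells waiting a long time. The 5-FU may contribute, but it can't explain the low controls.

Next time, aspirate the medium and lyse directly in the well, using 350 µl buffer for a six-well plate. Homogenise, then extract or freeze at −80°C. Work in batches of about six, mixing treated and control samples.

To narrow down the cause:

- Compare RINs with processing order. Lower values in samples that waited longest point to handling.
- Suspect the shared kit if failures look random. Use fresh buffers and water, and add reducing agent if required (10 µl β-mercaptoethanol per ml for RLT).
- Check whether the controls overgrew. Seed to reach 70 to 80% confluence at harvest, which also helps avoid overloading the columns.
- If only treated samples stay low, it's probably real drug damage. Try 24 hours or a lower dose if your question allows.

Before repeating everything, test direct lysis on a few spare untreated wells, comparing the shared kit with a fresh one or TRIzol. You should get RINs above 9.

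If you need the 48-hour treatment and it still falls short, ask about rRNA depletion libraries for all samples. They tolerate lower RINs and might even rescue your current set.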